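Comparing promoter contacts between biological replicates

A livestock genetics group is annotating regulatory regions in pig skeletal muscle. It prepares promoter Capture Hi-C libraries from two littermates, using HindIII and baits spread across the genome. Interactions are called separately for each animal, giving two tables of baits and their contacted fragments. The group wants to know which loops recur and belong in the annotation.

Match loops within a distance tolerance. Measure how far each call lies from the other animal's nearest call for that bait, and choose a cutoff from those distances, typically 20 kb. Sparse sampling shifts peaks between fragments, so even good libraries show exact agreement ranging from under 10% with ChiCMaxima to about 50% with GOTHiC. Higher agreement need not indicate better loops. Keep calls matched within the cutoff, remembering that it is too coarse to identify individual enhancers. Because experience varies between laboratories, check the gain by reporting both exact and tolerant agreement.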